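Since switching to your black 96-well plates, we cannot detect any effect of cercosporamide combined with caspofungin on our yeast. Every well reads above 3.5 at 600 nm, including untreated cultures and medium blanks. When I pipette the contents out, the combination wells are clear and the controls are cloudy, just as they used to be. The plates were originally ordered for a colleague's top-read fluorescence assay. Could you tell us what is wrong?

Your plates almost certainly have solid black bottoms. These suit top-read fluorescence, but absorbance requires light to pass through the well, so even medium blanks read at the instrument's limit. Your clear combination wells and cloudy controls suggest that the drugs are working as before.

1. Confirm this by looking at the underside or reading an empty plate at 600 nm. An opaque plate will still read above 3.5.
2. To rescue a current experiment, resuspend the cells thoroughly and transfer equal volumes, such as 100 µL, into a clear, flat-bottom plate. Include medium blanks and remove bubbles before reading. The existing readings cannot be recovered by blank subtraction.
3. For future runs, use sterile, clear, flat-bottom polystyrene plates, ideally with the same surface treatment as your originals, since this can shift caspofungin MICs. Blanks should read roughly 0.04 to 0.1, depending on the medium. If you also need fluorescence, choose black-walled plates with clear bottoms.

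If you have only the solid black plates for now, you can add resazurin and read fluorescence from the top at about 560 nm excitation and 590 nm emission. This measures metabolic activity, so check it against your usual growth endpoint before comparing results. Otherwise, the unopened plates can go back to your colleague.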